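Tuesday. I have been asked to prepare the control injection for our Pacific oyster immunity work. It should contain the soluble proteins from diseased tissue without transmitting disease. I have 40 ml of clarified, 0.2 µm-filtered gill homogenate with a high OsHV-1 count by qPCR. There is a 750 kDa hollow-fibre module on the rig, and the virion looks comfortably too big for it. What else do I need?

I cannot trust size alone, because pores vary. That module could pass roughly 5% of the virus, and a twentieth of this load could kill injected spat about as well as all of it. I will start at 500 kDa and calculate the remaining dose as copies per microlitre times microlitres injected. Then I will compare survival of susceptible spat given permeate, feed or seawater. If the permeate transmits disease, I will refilter or go tighter. Support for 500 kDa is slim, so my batch counts as infectious until tested.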